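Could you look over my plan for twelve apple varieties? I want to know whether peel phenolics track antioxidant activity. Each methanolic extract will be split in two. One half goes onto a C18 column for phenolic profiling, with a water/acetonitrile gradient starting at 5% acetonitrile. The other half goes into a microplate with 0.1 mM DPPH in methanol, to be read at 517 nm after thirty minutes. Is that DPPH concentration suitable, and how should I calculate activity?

Yes, 0.1 mM is an ordinary concentration for that plate assay. Dilute DPPH becomes a concern when the reaction mixture is injected onto C18 under a water-rich, unbuffered gradient. There the run itself converts radical to DPPH-H, and the shrunken peak can pass for scavenging. Your column receives only peel extract. The DPPH stays in the plate, so the gradient cannot touch it.

Prepare the reagent fresh and set up replicate wells for a dilution series of each extract. Include DPPH-only controls, plus extract blanks without DPPH to correct for peel colour. Keep the solvent composition the same across wells, since water and pH can affect the signal. Cover the plate and incubate it in the dark.

Subtract the matching extract blank from each sample reading, and a methanol blank from the control. Then calculate percent inhibition as 100 × (1 − corrected sample absorbance/corrected control absorbance).

Compare the varieties at an equal extract dose and plot their inhibition against phenolic content. Go ahead with both the gradient and the DPPH concentration as planned.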